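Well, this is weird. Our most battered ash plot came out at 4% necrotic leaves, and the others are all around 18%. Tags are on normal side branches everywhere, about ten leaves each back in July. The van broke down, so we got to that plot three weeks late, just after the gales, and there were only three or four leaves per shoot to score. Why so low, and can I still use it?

The gales very probably took your necrotic leaves. Infected ash leaves are shed early, so after three extra weeks and a storm you were scoring the healthiest survivors. With six or seven of every ten gone, the 4% can't be compared with the other plots.

Check their leaf counts against July. If they still held most of their leaves when scored, that largely settles it. If you can get back soon, look for fresh leaf scars on the tagged shoots and brown lesions on newly fallen rachises, though litter discolours quickly.

You can still report leaf loss, or recalculate every plot as leaves missing or necrotic out of the July count. This plot comes to roughly 66%, but that includes healthy leaves lost to wind and autumn, so treat it as an upper bound on disease. I'd leave it out of the main necrosis comparison and say why. A date correction won't rescue it, since only this plot was late.

The tags are still good, so score shoot death and bark lesions in all plots after flushing next spring for a fair comparison. For next year's leaf survey, visit every plot within the same week, by late August or early September, and record healthy, necrotic and missing leaves separately.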